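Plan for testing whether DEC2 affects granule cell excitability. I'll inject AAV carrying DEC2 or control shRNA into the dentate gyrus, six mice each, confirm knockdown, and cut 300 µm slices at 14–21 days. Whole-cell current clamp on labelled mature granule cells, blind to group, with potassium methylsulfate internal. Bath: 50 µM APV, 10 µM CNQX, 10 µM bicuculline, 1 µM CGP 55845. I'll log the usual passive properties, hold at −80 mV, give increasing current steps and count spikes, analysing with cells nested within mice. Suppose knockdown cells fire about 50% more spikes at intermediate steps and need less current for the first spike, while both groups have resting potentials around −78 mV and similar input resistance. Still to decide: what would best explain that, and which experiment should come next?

Could holding at −80 mV treat the two groups differently? It could if one rested much more positively, because the holding current would then conceal that difference and change channel availability. Here both rest near −78 mV with similar input resistance. At roughly 200 MΩ, each needs only about 10 pA to move 2 mV. That shift changes sodium and A-type potassium channel availability only slightly, and in the same direction in both groups, so it is a very unlikely source of 50% more spikes. The junction potential is also shared, and the blockers largely remove differences in ongoing synaptic input.

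What else fails to cancel? Control shRNA accounts for infection and hairpin expression, but not for the DEC2 sequence's own off-target effects. I have no particular evidence of those, although a second hairpin or resistant rescue is worthwhile before firmly assigning the effect to DEC2. Recording younger cells in one group could also increase firing, but immature granule cells have much higher input resistance and more depolarised resting potentials, which I am not seeing.

I therefore read this as a real increase in intrinsic excitability. With passive properties unchanged, altered leak or inward rectifier conductance is a poor explanation. The likeliest one is a change in voltage-gated currents near threshold. My first candidate is increased sodium current, which would fit loss of a transcriptional repressor, with reduced Kv1, Kv7 or A-type current as the alternative.

I would first examine the existing traces for threshold, maximum upstroke rate, first-spike latency and afterhyperpolarisation. The next experiment should be voltage clamp of sodium current density and gating, using nucleated patches or reduced external sodium for adequate control, alongside potassium current measurements. A lower threshold with a faster upstroke and larger sodium current would then direct me to sodium channel transcripts as DEC2 targets.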